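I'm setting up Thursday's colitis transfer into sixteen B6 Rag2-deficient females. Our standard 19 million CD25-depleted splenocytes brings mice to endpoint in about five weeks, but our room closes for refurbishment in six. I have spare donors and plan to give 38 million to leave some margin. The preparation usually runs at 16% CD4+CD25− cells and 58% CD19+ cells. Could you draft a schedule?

A schedule that simply moved the endpoint earlier would probably have the effect backwards. At 38 million cells, your mice may stay well for months. The percentages stay the same, but conventional CD4 cells rise from about 3 million to 6 million. A pool that large, together with B cells and leftover CD25−Foxp3+ cells, can restore regulatory T cells after transfer.

On Thursday, stain the depleted cells for CD4, CD25, Foxp3 and CD19. Divide 3 million by the CD4+CD25− fraction of viable cells and inject that total, which at 16% is your usual 19 million. If you want more T cells, purify the CD4 cells, which still cause disease at 6–10 million.

On days 14 and 28, measure Foxp3+ cells among blood CD4 cells. A climb towards 8–9% suggests protection, although this is no validated cutoff.

Collect colons on day 28 even if weights look good, or earlier at humane endpoints. That beats the closure by two weeks.

The dose threshold is uncertain and may vary between facilities, so test any increase in a small group alongside your standard.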